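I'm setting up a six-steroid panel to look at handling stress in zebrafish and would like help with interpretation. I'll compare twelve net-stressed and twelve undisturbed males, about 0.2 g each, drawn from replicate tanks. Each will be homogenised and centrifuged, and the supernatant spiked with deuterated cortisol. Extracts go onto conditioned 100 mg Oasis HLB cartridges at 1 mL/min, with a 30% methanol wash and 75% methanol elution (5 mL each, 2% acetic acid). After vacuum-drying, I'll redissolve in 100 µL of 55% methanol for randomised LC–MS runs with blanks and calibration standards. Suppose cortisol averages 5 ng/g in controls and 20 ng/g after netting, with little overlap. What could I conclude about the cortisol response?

HLB retains steroids mainly by hydrophobic interaction, so cortisol should largely stay bound in 30% methanol and elute in 75%. Some could escape in the wash or remain on the cartridge, but your deuterated cortisol goes in beforehand and is lost in the same proportion, preserving the ratio you quantify. Both groups also share the procedure. Creating your result would take fourfold better recovery from stressed fish, unmatched by the internal standard, which is implausible.

Provided the pattern holds across your replicate tanks, you can conclude that netting raised whole-body cortisol in these males about fourfold, from 5 to 20 ng/g at the time sampled. That is a clear acute stress response.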